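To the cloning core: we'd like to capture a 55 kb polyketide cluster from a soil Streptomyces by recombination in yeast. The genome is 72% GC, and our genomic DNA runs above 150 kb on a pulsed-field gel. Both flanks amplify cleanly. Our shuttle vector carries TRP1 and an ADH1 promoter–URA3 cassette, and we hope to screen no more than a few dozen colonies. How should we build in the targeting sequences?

Shearing is the first concern with a target this large, but your gel shows that the DNA is amply long.

The harder matter is that you need both efficient targeting and low background, and the customary design asks one small space to provide both. Where two functions compete for room, improving either seems to mean sacrificing the other. Often, though, the restriction is local, and moving one function removes the conflict.

In your vector, that space lies between promoter and URA3 and holds roughly 130 bp. The 50 bp hooks that fit there may recover nothing, probably because they make poor recombination substrates. Long arms without counter-selection give mostly reclosed vector, so a few dozen colonies could all be empty.

You can have long arms and counter-selection together. We suggest this as a default, although it has been tried on few clusters. Amplify about 1 kb from each boundary, inside the fragment that your genomic digest releases. Remove the existing cassette from the backbone, and assemble, in order, the left arm, the promoter, a short linker, URA3 and the right arm, with the arms oriented as in the genome. Give the linker a PmeI site, provided that the arms and backbone have none, and open the vector there. Cells that merely rejoin it will die on 5-FOA, and those that exchange the cassette for the cluster will live. Send us 2–4 µg of digested DNA per transformation. We'll add 0.1–0.2 µg vector, select on tryptophan-free plates with 1 mg/ml 5-FOA, and check both ends and the middle by PCR.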